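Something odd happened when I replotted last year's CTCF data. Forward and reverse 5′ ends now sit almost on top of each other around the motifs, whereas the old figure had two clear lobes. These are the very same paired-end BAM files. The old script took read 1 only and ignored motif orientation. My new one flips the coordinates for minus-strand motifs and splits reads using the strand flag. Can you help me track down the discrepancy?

My bet is that you flip the coordinates for minus-strand motifs without also swapping the read strands. Mirroring moves their forward reads to the right and reverse reads to the left. Pooled with plus-strand motifs, each curve then gets half of each lobe, so the two coincide.

To check, plot plus-strand and minus-strand motifs separately. If both show clear lobes with the colours reversed, you've found it. For minus-strand motifs, negate the offset from the motif centre and swap the strand label, so that "forward" means matching the motif's strand.

If the lobes are merged even for plus-strand motifs alone, look at how you get the 5′ end. The BAM position is always the leftmost aligned base, so using it for reverse reads shifts them left by about a read length, which can erase the gap with short fragments. In pysam, use reference_end minus one for reverse reads and reference_start for forward reads. Also confirm that you test flag 16, since 64 and 128 identify the mate, and splitting by mate gives overlapping curves.

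Including read 2 is harmless, because forward reads mark left fragment ends whichever mate they are. Should the discrepancy persist, run the new script on read 1 only with flipping off, confirm that it reproduces the old figure, and restore one change at a time.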